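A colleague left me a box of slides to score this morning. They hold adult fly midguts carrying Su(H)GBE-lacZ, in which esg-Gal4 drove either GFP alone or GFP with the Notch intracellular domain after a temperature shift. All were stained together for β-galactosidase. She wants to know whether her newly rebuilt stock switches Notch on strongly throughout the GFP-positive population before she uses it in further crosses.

Would this reporter miss anything she needs? It would if she were measuring the faint baseline activity of stem cells, for which I would use E(spl)mβ-lacZ and verify the signal with Notch RNAi. But she is driving the intracellular domain and asking about strong ectopic activation, which Su(H)GBE-lacZ detects well.

I will score the slides as they are. Using identical imaging settings and one threshold, I will calculate the fraction of GFP-positive cells with bright β-galactosidase in each gut. A working stock should raise that fraction clearly above the GFP-only controls.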